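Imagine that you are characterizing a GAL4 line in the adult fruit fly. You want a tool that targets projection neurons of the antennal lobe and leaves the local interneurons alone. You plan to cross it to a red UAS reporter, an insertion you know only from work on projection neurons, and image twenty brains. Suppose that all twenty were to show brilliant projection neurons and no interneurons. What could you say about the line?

You could say that this reporter detects projection neurons. To say that the driver leaves interneurons alone, you need to know that an interneuron containing GAL4 would have been visible.

Let me show you why with a mouse example. The reporter TRE-tdTomato-sypGFP is bright in accessory olfactory bulb neurons, but faint in main bulb mitral cells, whose axons it hardly shows. Tag an early-born population containing both, and you see almost nothing but the accessory pathway. Use ROSA26-TRE-mGFP with the same drivers and timing, and both pathways appear. The red transgene might be shut down in mitral cells, or modest expression might simply be harder to see as unstained tdTomato than as antibody-stained membrane GFP.

Notice that the error repeats in every animal. We should not presume that a fly insertion behaves like that mouse line, but if it did, your twenty brains would agree perfectly and still mislead you.

So begin with a positive control. Cross your red reporter to a driver known to be active in the local interneurons you care about. Prepare and image those brains exactly as you intend for the experiment, and look for clear cell bodies and processes. If you see them, then their absence with your own line is evidence of selectivity.

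If they are faint, find a second reporter that passes the same test. Cross it to your original GAL4 line, keeping rearing temperature, age and sex the same, so that any difference can be assigned to the reporter and its detection.

Then lay the two sets of images side by side. Keep the red data, because a reporter that is better for one cell type can be worse for counting another. If either reveals interneurons, describe the line as mixed. If interneurons stay dark with a reporter able to show them, go ahead and use it as your projection neuron driver.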